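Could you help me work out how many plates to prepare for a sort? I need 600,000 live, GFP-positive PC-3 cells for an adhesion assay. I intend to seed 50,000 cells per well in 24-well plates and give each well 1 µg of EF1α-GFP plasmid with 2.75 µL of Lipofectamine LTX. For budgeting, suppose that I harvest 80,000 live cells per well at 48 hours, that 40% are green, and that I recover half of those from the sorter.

Your assumptions give 16,000 recovered cells per well, or 38 wells, but you can get by with fewer by changing the transfection. PC-3 cells respond strongly to foreign DNA, and 1 µg costs you expressing cells. With your reagent and construct, 0.1 µg at the same lipid volume should make about 70% green.

Keep your seeding density, and prepare each well's complexes from 0.1 µg of plasmid and the whole 2.75 µL of LTX. Do not make up the missing mass with empty vector, since that may undo the improvement. Harvest at 48 hours as intended.

The number of wells is the target divided by the product of live cells per well, positive fraction and sort recovery. Keeping your other assumptions, that is 600,000 ÷ (80,000 × 0.7 × 0.5), which rounds up to 22. This counts every cell above background, so a gate restricted to very bright cells would need its own estimate.

Prepare one full plate at 0.1 µg per well, and grow untransfected cells separately for gating.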